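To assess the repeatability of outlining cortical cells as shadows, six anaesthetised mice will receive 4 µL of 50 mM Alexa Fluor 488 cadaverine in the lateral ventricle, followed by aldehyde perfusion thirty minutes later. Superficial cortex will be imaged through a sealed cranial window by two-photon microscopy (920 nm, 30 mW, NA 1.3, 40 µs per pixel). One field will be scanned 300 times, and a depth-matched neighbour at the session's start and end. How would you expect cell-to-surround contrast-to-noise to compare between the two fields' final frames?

Shadow contrast comes from fluorescent dye surrounding cells that exclude it. When photon noise dominates, contrast-to-noise depends on the difference between surround and cell counts divided by the square root of their sum. Dimming both by half therefore reduces it by about 30%, even if their brightness ratio is unchanged.

In living cortex, bleaching matters little because fresh extracellular dye diffuses into the scanned plane. Here, however, imaging follows aldehyde perfusion. The cadaverine derivative carries a primary amine, so aldehydes crosslink it to the tissue, and CSF circulation has also stopped. Bound dye that bleaches cannot be replaced. Any remaining free dye could soften the loss, but would have to supply most of the signal to prevent it. Three hundred scans amount to 12 ms of exposure per pixel, 150 times the neighbour's dose. At 30 mW and NA 1.3, appreciable bleaching is likely even for Alexa Fluor 488.

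Fixation can also shrink the extracellular space and let dye into cells, weakening the shadows in both fields. If little extracellular label remained, aldehyde autofluorescence could still show darker nuclei resembling cell shadows. Similar final images could then simply mean that both fields had poor dye contrast from the outset. A dye-free fixed brain would establish that floor.

The repeatedly scanned field should finish with lower contrast-to-noise, while its neighbour stays near its starting value. The size of the loss needs measuring, but a wider image should reveal a dim patch matching the scanned area, with little recovery after a pause. To assess repeatability with dye replenishment, the mice should be imaged alive before perfusion. If fixed tissue is required, exposure should be reduced and the bleaching curve reported.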